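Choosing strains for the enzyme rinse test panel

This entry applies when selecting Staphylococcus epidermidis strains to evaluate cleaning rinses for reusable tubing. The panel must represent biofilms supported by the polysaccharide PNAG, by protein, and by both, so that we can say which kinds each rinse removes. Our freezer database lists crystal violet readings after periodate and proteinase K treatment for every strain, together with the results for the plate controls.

1. Treat every periodate-resistant, protease-sensitive entry as possibly mixed. PNAG-dependent biofilms can survive periodate even when plate controls pass, and needing protein does not rule out needing PNAG. A mislabeled strain could leave the panel without any PNAG-independent member.
2. Expose washed candidate biofilms to 20 µg/ml dispersin B for 30 minutes at 30°C, because cleaving PNAG tests its role directly. Repeat the proteinase K and periodate treatments in neighboring wells, with matched buffers.
3. Stain and calculate 100 × (1 − treated/control) after blank subtraction. Compare with replicates and established PNAG-dependent and PNAG-independent strains to separate removal from noise.
4. Run an anti-PNAG dot blot to establish production independently.
5. Fill the PNAG slot with a strain sensitive to dispersin B but not protease, and the mixed slot with one sensitive to both. Reserve the protein slot for a blot-negative strain sensitive only to protease.
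6. Flag blot-positive strains that dispersin B removes but periodate leaves. This discrepancy varies between labs and is absent in some, so the flags show how far our database can be trusted.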